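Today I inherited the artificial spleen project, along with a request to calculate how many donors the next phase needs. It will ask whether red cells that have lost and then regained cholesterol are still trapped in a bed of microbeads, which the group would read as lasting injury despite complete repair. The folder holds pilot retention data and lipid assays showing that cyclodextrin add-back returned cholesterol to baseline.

My calculation depends on "complete repair", and lipid totals cannot establish that. Cholesterol can be fully replaced while its rim domains remain missing and the cells still squeeze through pores poorly. More donors would not resolve that ambiguity.

First I will image fresh untreated, depleted and reloaded cells alive with mCherry-D4, matching temperature and spreading. Domain counts and rim domains divided by total domains must both return to the untreated range. If they do not, I will call the repair partial. The link to trapping is unproven, so I will measure retention alongside.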